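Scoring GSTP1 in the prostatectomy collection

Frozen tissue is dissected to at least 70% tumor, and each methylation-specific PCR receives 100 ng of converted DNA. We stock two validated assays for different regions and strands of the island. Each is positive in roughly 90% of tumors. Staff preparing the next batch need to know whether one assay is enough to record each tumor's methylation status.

A second assay adds many cases when tumor templates are so scarce that each region or strand can be missing by chance, as in urine. These reactions contain thousands of tumor copies, so the usual single assay is appropriate.

1. Choose the more reproducible assay, since both should identify nearly the same tumors.
2. Include the normal conversion, positive and negative controls, because technical failures remain possible.
3. Report its calls directly and expect about 90% positivity. Treating the assays as independent would predict 99% and overstate the benefit of running both.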